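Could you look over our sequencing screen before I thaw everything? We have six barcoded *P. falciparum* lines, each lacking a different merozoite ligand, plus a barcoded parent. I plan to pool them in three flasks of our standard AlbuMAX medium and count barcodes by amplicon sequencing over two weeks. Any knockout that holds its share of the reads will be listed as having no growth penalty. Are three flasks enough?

Pooled screens usually use a single medium, which leaves them blind to penalties that appear under another supplement. More flasks cannot fix that. A ligand mutant that declines only slightly in AlbuMAX can almost disappear in human serum.

Run three flasks with 0.5% AlbuMAX II alongside three with 10% compatible, non-immune serum, sharing the base medium, red cells and feeding schedule. Before pooling, give all seven lines two cycles on their own in each medium to settle. Combine equal numbers of synchronized rings, and collect DNA then and at each of the next seven cycles, since fast losers soon become uncountable.

Sequence known DNA mixtures to find your reliable range. Within it, fit ln(mutant reads/parent reads) against cycle number for each flask, and reverse the slope's sign to get the penalty. Give each gene two estimates and a test of the cycle-by-medium interaction.

Little is known about which ligands respond, and serum is not always the harsher condition. Confirm differences with independent clones, new serum and another red-cell donor. Label each negative with the media tested.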